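You might take a mouse that freezes little for a naturally poor learner. But C57BL/6J mice, which learn fear more readily after watching others receive tones and shocks, freeze less if housed alone from the day before watching. We don't know why. The chamber is identical for everyone, and the score still reflects life outside it.

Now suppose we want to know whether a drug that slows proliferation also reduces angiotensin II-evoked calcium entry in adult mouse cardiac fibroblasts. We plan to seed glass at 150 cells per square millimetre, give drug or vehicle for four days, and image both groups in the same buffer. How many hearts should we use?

Before counting hearts, notice that our groups will live differently before their common test, and such differences persist. The mice differed in housing. Our cultures will differ in density, because the controls multiply faster. I'm claiming only a shared pattern here.

It happens that these fibroblasts, left sparse, become myofibroblast-like within about five days, releasing less calcium and losing measurable entry. That too is unexplained. Our drug could therefore look like a channel inhibitor merely by keeping cultures thin, and extra hearts would make the mistake more convincing.

So start both groups above about 300 cells per square millimetre. Seed 10,000 pre-plated cells in a 10 microlitre drop, let them attach for one to two hours without drying, then add medium. Estimate the variation between hearts from a pilot plated that way, and base your sample size on fields where nuclear counts show high, matched densities.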